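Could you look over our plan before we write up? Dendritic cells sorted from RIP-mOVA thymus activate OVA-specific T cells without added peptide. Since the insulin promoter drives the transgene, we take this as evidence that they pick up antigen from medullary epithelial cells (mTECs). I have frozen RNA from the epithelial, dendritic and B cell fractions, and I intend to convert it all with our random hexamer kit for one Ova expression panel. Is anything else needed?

Please don't convert all that RNA. In RIP-mOVA thymus, expect ordinary qPCR to detect Ova in several antigen-presenting subsets, dendritic cells included. RIP-OVAhi gives signal only in mature mTECs with the same promoter, so the promoter cannot carry your argument. The wider signal may be antisense RNA, which cannot encode OVA but yields the same amplicon after hexamer priming.

1. Use a small portion to survey every fraction, alongside matching nontransgenic cells. Assume that no transgenic subset is negative, and measure plasmacytoid dendritic cells separately.

2. Assess carryover by calculating 2^(−ΔΔCt) for both Ova and Epcam. Here ΔCt is target Ct minus reference gene Ct, and ΔΔCt is that value minus the mature mTEC value. Ova far above Epcam is hard to blame on stray epithelium.

3. Spend the reserved RNA on the decisive step, which is separating the strands. Prime one reverse transcription with only the Ova reverse primer to copy sense RNA, and another with only the forward primer to copy antisense. DNase, sort purity and no-RT controls cannot make this distinction.

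4. Run a third reaction with enzyme but no primer to measure self-priming. If it gives substantial signal, change to tagged primers.

5. Convert Ct values to copies using standard curves, and subtract background to obtain sense (S) and antisense (A). Report both S and S/(S+A), since even a small sense fraction could supply protein.

6. Locate sense RNA in sections by in situ hybridization, with epithelial and dendritic cell markers.

Your transfer claim holds if the cells that activate T cells lack sense transcript. If they contain it, or the strand stays unresolved, their antigen could be made or acquired. RIP-OVAhi would then offer a cleaner test, though of a secreted antigen.

The antisense explanation is unproven for these cells, and this protocol is a reasoned safeguard. Validate it on known sense and antisense RNA before using your samples.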